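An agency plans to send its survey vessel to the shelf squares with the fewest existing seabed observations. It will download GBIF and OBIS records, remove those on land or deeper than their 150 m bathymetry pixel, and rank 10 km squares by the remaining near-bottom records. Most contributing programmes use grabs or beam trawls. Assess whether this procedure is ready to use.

The procedure reads scarcity after filtering as scarcity of observation, although the wanted observations lie on the filter's dividing line. Small inaccuracies can push such observations across, and those sharing a measurement disappear together.

Here a slightly misplaced grab, or a pixel that is a little too shallow, can probably erase a station's entire species list. Well-studied squares could appear empty, and ship time would go to repeating earlier work.

It is therefore not ready. Deleting records below their pixel can discard about half of those with a depth, largely on the shelf, and the survivors may be only about 5% benthic. Since results from other labs are mixed, the agency should first measure the loss on a random sample.

It should run and report two distinct checks. A coarse one excludes records reported deeper than 500 m but situated on that contour's shallow side, and may remove only 0.3%. A fine one flags records exceeding the pixel depth by more than their reported accuracy, without deleting them. Before assigning the vessel, the agency should map those flags and rank the squares again using all known bottom-dwelling taxa that pass the coarse check, including records without depth.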